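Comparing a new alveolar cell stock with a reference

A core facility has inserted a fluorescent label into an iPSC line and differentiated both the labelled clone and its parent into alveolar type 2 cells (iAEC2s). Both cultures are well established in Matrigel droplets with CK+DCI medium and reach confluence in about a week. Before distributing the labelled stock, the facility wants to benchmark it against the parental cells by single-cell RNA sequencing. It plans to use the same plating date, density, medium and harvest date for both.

Matching conditions is appropriate whenever those conditions preserve the identity of both populations. In alveolar work, an important exception arises when the reference is a primary organoid culture. Primary type 2 cells in CK+DCI require fibroblasts such as MRC5, which can cause iAEC2s to lose SFTPC and drive some toward a KRT17-positive transitional state. Primary cultures also take about three weeks to reach the confluence that iAEC2s reach in one. Such a benchmark calls for feeder-free iAEC2s and separate starting dates.

Here the reference is itself an iAEC2 culture. Neither population needs fibroblasts, and their growth rates agree, so the facility should follow its plan.

Dissociate both stocks on the same day and plate replicate droplets at 400 cells/µL, using one lot of Matrigel. Replace the CK+DCI every other day. After about seven days, sort live cells and process the samples together. Compare their overall expression profiles, type 2 markers and cluster proportions. Differences that recur across replicates can then be investigated as properties of the labelled stock.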